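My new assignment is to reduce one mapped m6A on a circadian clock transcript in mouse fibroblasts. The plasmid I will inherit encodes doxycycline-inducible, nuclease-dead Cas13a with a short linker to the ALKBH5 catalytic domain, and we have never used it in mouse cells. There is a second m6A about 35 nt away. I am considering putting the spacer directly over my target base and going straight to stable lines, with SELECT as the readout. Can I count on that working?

The essential step is to test spacers that cover the adenosine, side by side with flanking ones, in pooled cells before I make any lines. If I simply left the base exposed because ALKBH5 prefers single strands, I could end up with clones that edit nothing. With this type of editor, covering guides can lower methylation where adjacent guides fail.

Still, no, I can't count on it. That behaviour is known at a SOX2 site in human embryonic stem cells, with indirect support on other transcripts. In mouse fibroblasts, failure of flanking guides is a risk, and covering the base is my best first attempt.

First, I will design two overlapping spacers. One will be 28 nt long and complementary to −14 through +13, taking my adenosine as 0. As the ideal position hasn't been worked out, the other will pair with −10 through +17.

Second, I will add one guide on each side, leaving a gap of 3–10 nt. Even 3 nt can be too far, although the evidence for such a sharp boundary is thin.

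Third, I will induce the pools for 48 hours. My comparisons will be uninduced cells, a non-targeting guide, and the candidate guides with the inactive H204A fusion.

Fourth, I will run SELECT and normalise to the clock transcript's abundance, collecting all samples together because its level can vary with time. More product will mean less methylation, but the percentage gain won't tell me the fraction removed. If H204A produces the same gain, I won't call it demethylation.

Fifth, if a flanking guide works, I will assay the neighbouring m6A too. If the flanking guides fail, I won't describe the window as narrow unless RIP-qPCR shows that they bind.

I will build the stable lines with whichever guide gives the best catalysis-dependent change, and hold off if none does.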